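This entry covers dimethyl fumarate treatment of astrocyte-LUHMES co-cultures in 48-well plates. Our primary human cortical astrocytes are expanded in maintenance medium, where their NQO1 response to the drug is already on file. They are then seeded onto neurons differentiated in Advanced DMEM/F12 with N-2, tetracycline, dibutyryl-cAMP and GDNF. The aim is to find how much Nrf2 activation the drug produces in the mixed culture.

Advanced DMEM/F12 medium can itself raise astrocytic Nrf2 activity, leaving co-cultures with roughly no response to Keap1-directed drugs.

1. Plate astrocytes alone in maintenance medium, LUHMES medium and Neurobasal/B-27, because matched vehicles conceal baseline shifts.
2. Give vehicle or 40 µM dimethyl fumarate for 30 hours to measure the remaining NQO1 induction.
3. If baseline is high and induction absent, switch base, trying Neurobasal/B-27 first. The rise persists without cAMP, GDNF or neurons, and replicates cannot undo it.
4. Confirm differentiation and induction in co-culture, because support for Neurobasal is thin and covers astrocytes alone.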